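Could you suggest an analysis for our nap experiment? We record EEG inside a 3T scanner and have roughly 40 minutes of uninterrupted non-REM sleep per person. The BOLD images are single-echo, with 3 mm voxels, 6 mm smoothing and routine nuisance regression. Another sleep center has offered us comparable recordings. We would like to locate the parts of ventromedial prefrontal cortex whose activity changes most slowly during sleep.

Accept those recordings, because you will need an independent acquisition. With processing like yours, voxels near the sinuses can look slow because their signal is poor. Smoothing probably removes much of the fast thermal noise while leaving drift and breathing effects. A raw ranking could therefore lead you straight to the dropout.

Make two maps per center. One is temporal signal-to-noise ratio (tSNR), the mean before denoising over the temporal standard deviation. The other is decay time. Compute autocorrelations to 100 seconds, or further if they are still falling, fit a·exp(−bt) + c, and take ln[a/(0.1 − c)]/b. Mark voxels with c ≥ 0.1 as never crossing.

Not every group finds longer decay at lower tSNR, so inspect that scatterplot in your sleepers. Then comes the step that matters most: regress tSNR out of each center's decay map and correlate what remains between centers.

Patches that stay slow in both are your candidates. Describe them as reproducible beyond tSNR, since similar sinus anatomy could produce similar artifacts at both sites.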